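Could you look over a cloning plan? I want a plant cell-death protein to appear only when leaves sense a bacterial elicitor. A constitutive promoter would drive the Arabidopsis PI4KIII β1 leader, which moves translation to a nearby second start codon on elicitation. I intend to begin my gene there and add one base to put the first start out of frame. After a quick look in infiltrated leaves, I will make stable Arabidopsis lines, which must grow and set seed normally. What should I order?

Order a junction that combines your frameshift with a strong Kozak context at the first start and a 15-nucleotide spacer between the starts. The extra base alone leaves this leader expressing its payload in unelicited, agroinfiltrated Nicotiana benthamiana, probably because ribosomes scan through the first start and initiate at the second. Adding just the context still leaks, and adding just a 21-nucleotide spacer leaves a faint signal. With a cell-death gene, partial designs cost stable Arabidopsis fitness and cause leaf lesions.

Specify the fragment this way.

1. Include all 576 nucleotides of the leader. Its final 86 nucleotides cannot switch alone, but you can omit the native coding sequence downstream.
2. Directly ahead of the first start, place a strong context, such as an adenine-rich one with a purine at −3.
3. Insert five histidine codons and one thymine between the starts. Counting the three native bases, the gap becomes 19 nucleotides.
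4. Begin your gene at the second start. Read across the junction to exclude any additional start codon, and any stop in the first start's frame ahead of the gene.

This arrangement remains inducible. In stable Arabidopsis it responds to both flg22 and chitin, and it carries the cell-death protein HIR1 with no lesions and no penalty in growth or seed weight.

Use your infiltrated leaves to confirm induction with 1 μM flg22. Some resting protein can persist in N. benthamiana even with the complete junction, which may reflect defense activation by Agrobacterium or the host species itself. For tightness, immunoblot mock-treated and elicited tissue from the stable plants, and measure the transcript alongside. Keep the Arabidopsis lines that are quiet at rest and gain protein on elicitation without gaining mRNA.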